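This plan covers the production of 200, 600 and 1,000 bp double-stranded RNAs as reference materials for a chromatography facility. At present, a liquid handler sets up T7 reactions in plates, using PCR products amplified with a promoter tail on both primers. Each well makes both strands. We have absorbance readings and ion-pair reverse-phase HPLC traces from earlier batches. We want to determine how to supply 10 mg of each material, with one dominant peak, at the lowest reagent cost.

We will change the template before adding wells. Tailing both primers creates inward-facing promoters, which can be expected to give roughly three- to sevenfold less dsRNA than outward-facing ones, probably through interference between opposing polymerases.

Each new plasmid will carry a leftward and a rightward T7 promoter about 225 bp apart, each transcribing its own target copy. The copies will be direct repeats, since inverting one would produce the same strand twice. Three tandem terminators will follow each copy in the direction of transcription.

We will linearize in the backbone and incubate 250 fmol per 20 µL for two hours at 37°C. DNase and RNase T1 treatment will precede purification. Terminators give fewer apparent multimers than run-off ends, provided their single-stranded tails are trimmed.

The primary outcome will be full-length yield: A260 × 46.5 × dilution factor × mL gives micrograms, which we will multiply by the full-length fraction from non-denaturing HPLC. Later peaks will count as apparent multimers. Because the evidence covers few targets and conditions, we will pilot both templates in our plates before fixing production volumes.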